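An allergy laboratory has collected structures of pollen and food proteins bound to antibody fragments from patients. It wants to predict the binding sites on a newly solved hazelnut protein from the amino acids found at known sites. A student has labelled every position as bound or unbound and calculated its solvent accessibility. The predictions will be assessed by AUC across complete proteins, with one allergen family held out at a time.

1. The usual approach compares bound positions only with exposed unbound ones, which weakens the predictions. Why?

It discards surface-versus-core composition, which whole-protein AUC rewards.

2. What should the student calculate?

She should compute log[p_bound(a)/p_unbound(a)] for each amino acid a, using pseudocounts and counting buried positions as unbound. She should then sum over neighbours within k ≈ 22 Å, weighting distance d by 1 − 0.8d/k.

3. Could an accessibility term replace the buried counts?

It would compensate only partly. Summed composition probably captures features of a region that exposure misses, so accessibility should supplement the full table.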